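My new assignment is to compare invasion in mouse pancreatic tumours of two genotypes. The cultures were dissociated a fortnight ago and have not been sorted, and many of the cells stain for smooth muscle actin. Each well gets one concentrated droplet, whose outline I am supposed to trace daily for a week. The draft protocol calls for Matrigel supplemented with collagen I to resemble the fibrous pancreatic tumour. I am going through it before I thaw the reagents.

The smooth muscle actin tells me I probably have myofibroblasts. Concentrated in collagen, they could tear up the matrix within about five days, and my genotype difference might merely reflect contraction. I will switch to collagen-free Matrigel, 4 mg/mL, and prompt invasion with a half-and-half blend of complete endothelial growth medium and tumour-fibroblast-conditioned medium, using one batch throughout. I am borrowing this from sparse work on human head and neck cancer, so a week-long pilot must show intact gels and outgrowth before I compare genotypes.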